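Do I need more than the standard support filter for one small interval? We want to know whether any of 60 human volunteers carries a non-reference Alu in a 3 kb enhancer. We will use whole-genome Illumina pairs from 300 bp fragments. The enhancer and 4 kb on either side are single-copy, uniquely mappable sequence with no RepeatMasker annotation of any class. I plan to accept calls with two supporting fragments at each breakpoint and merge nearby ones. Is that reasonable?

Yes, that is the right analysis for this interval.

The extra filters used in genome-wide human Alu calling deal with two particular neighborhoods. Candidates within about 200 bp of 7SL RNA annotations are often false, going by PCR that had no matched comparison. Read pairs within about a fragment length of reference Alus mimic insertion support, going by inspection of alignments.

Your enhancer is in neither. There is no annotated repeat for at least 4 kb, which is more than thirteen of your fragment lengths. The sequence is also single-copy, so it makes no difference whether the 7SL errors come from resemblance to Alu or from general mismapping at multicopy loci. Both masks would cover zero bases of your target.

Collect pairs with one read anchored in the interval and its mate matching Alu. Pool them across volunteers, require at least two fragments at each of the 5′ and 3′ breakpoints, and merge calls within 100 bp. Report the sites that pass, along with the volunteers whose reads support them.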